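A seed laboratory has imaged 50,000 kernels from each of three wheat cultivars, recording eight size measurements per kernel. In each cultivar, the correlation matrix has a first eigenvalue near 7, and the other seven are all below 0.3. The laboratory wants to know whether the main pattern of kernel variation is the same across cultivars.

A hasty comparison of separate PCAs can mistake estimation error for a real difference. That happens when each fit absorbs appreciable noise and rotation mixes several common and specific components. Identical components then often miss a congruence of .95, and a joint fit with equality constraints is needed. We can derive whether that danger applies here.

Suppose a kernel's standardized measurements arise as x = af + e, where f is its underlying size with unit variance, a holds the loadings, and e is small independent noise. The correlation matrix is then aaᵀ + Ψ, where Ψ holds the noise variances. This produces one large eigenvalue and several small ones, as observed. With one retained component, there is nothing to rotate or mix, and only its sign is arbitrary.

Next consider sampling. As a rough guide, the squared angular error of the leading direction is

θ² ≈ (1/n) Σⱼ λ₁λⱼ/(λ₁−λⱼ)²,

summed over the minor eigenvalues. With λ₁ near 7, the others totaling about 1, and n = 50,000, θ is about 0.002 radians. Congruence is the cosine of the angle between loading vectors, so errors this small leave it practically unchanged. The ordinary comparison is therefore sound.

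1. Standardize the eight measurements within each cultivar.
2. Run a PCA for each cultivar and keep the first loading vector.
3. Align the signs so that larger kernels score higher.
4. For each pair of vectors a and b, calculate Tucker's congruence, φ = Σaⱼbⱼ/√(Σaⱼ²·Σbⱼ²).
5. Treat values of at least .95 as indicating essentially the same pattern. View the loadings side by side too, since all-positive vectors readily score highly despite a difference in one measurement.

A value below the cutoff would here reflect a real difference between cultivars, and the laboratory can report it as such.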